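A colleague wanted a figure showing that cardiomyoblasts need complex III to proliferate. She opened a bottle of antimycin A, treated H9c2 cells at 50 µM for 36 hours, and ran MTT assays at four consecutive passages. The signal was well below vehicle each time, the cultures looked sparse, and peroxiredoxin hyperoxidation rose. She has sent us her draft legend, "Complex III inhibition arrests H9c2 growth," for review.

The usual reasoning accepts a high dose, tight replicates and an oxidative marker as proof of mechanism, but a peculiar bottle can supply all three. Antimycin is made by fermentation, and one lot can halt H9c2 growth where others barely slow it. Hyperoxidation may look alike in both cases. Her four passages show only that this bottle acts consistently.

Before keeping the legend, she should buy two more lots, including one from another supplier, and put all three beside vehicle in every experiment. She should use one serum batch and a range of doses, checking that oxygen consumption stays blocked for the full 36 hours. Nuclear counts and EdU should measure growth, because antimycin enlarges these cells and MTT can conceal modest losses. Each lot needs its own line in the figure.

The legend stands if every lot arrests growth at doses that stop respiration, preferably with myxothiazol agreeing. If cells divide through a sustained block with any lot, she should describe the arrest as lot-dependent. Evidence on how frequently lots disagree is thin, so she needs this comparison to find out.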